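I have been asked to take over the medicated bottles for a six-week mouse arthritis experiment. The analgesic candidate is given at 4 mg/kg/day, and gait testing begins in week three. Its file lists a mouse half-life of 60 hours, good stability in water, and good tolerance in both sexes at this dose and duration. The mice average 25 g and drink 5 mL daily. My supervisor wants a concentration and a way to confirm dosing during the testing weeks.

The first thing to do is set the half-life against the longest stretch of low drinking. Mice drink mostly at night, so I will assume twelve hours with no intake at all. The fraction left is 0.5^(12 ÷ 60), or about 87%. That is a small dip.

I check because daily totals mislead when a drug clears within hours. Meloxicam, at about 2.3 hours, would keep only 3% over that stretch. It can sink below its estimated therapeutic range each afternoon even at 20 mg/kg/day, a dose that can damage the gut within five days, with females becoming sickest. That would call for another drug or route.

With a 60-hour half-life, the timing of drinking hardly matters. Two weeks is also more than five half-lives, so levels will be near steady state when testing starts, and tolerance is already documented.

I will use the ordinary calculation, 4 mg/kg/day × 0.025 kg ÷ 5 mL/day, and prepare 0.02 mg/mL. I will confirm consumption by weighing bottles and adjust the concentration as weights or intake change.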